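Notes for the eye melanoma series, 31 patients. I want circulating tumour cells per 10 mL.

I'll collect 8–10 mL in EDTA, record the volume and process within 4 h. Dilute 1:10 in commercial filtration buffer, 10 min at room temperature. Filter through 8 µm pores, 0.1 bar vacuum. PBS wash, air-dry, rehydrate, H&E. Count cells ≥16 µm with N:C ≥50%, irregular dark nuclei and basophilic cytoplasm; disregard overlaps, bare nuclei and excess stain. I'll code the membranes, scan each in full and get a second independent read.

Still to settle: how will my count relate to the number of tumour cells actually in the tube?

Could normal cells or debris inflate it? Most blood cells lyse or pass through. Retained lymphocytes and neutrophils are generally too small, and monocytes rarely combine that size with a large, dark, irregular nucleus. My exclusions cover bare megakaryocyte nuclei, clumps and stain deposits, and the second read checks borderline calls. Mimics should be occasional.

Losses are built in, though. Small or deformable tumour cells can pass the pores, fragile ones break, and any retained cell that is under 16 µm or obscured goes uncounted.

I'll report count × 10 / mL collected, as morphologically identified tumour cells per 10 mL. It will generally underestimate the number in the tube.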